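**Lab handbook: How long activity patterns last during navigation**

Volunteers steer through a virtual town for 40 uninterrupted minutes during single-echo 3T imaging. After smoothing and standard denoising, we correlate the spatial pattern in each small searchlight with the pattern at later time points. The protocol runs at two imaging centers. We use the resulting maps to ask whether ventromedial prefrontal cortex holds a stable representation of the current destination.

The natural first move is to read the most persistent patterns as the most stable representations. However, poorly measured tissue above the sinuses can carry slow noise, and pooling voxels into patterns need not remove it.

1. Calculate voxel temporal signal-to-noise ratio (tSNR) as mean over temporal standard deviation. Save the mean early, because denoising removes it.
2. Fit each searchlight's lagged correlations with a·exp(−bt) + c. Take ln[a/(0.1 − c)]/b as persistence, so that all searchlights share one threshold. Flag c ≥ 0.1, which gives no crossing.
3. Graph persistence against median searchlight tSNR. Reports are mixed, so you need to see whether worse signal means longer persistence here.
4. Above all, regress out tSNR within each center and correlate what remains between centers. Only a remainder that replicates deserves interpretation, and even that could reflect anatomy.
5. Check the ranking against visual searchlights of similar tSNR, because absolute durations transfer poorly between scanners.
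6. Vary smoothing and filtering, since either can change the relationship. Remember that filtering also removes slow neural signal.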